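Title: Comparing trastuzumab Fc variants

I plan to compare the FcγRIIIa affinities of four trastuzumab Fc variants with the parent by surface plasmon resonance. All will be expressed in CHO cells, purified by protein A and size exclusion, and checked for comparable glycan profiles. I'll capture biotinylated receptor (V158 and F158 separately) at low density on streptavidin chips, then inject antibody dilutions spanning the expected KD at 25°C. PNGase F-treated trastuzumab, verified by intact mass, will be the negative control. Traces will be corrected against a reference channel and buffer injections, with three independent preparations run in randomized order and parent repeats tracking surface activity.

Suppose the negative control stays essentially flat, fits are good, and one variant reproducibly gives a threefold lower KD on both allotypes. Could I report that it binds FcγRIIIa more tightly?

A threefold change in KD is small enough that differences between antibody preparations deserve attention. The strongest candidate is core fucosylation, because afucosylated IgG1 binds FcγRIIIa roughly ten or more times as tightly, and a modest excess of that form could mimic a beneficial mutation. Here, however, all the antibodies come from CHO cells and are checked for comparable glycan profiles. A fucose difference large enough to explain the result should be evident in that comparison.

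Aggregates could also produce tighter apparent binding by engaging several receptors at once. Size exclusion and low receptor density both work against this, and good fits across three independent preparations make it less plausible still. With the receptor on the chip, each monomeric antibody binds through one Fc site, so its two Fab arms add no avidity. Concentration errors would pass directly into KD, but a few substitutions would change the extinction coefficient by several percent at most, as a rough estimate, which is far short of threefold.

The surface could mislead if it lost activity between parent and variant injections, but randomized order and parent repeats address that. Reference and buffer subtraction handle bulk refractive index changes and drift. The flat deglycosylated control argues against general antibody stickiness. It cannot exclude stickiness peculiar to one variant, although that would tend to appear on the reference channel or spoil the fits. Receptor glycosylation and biotinylation may influence the absolute affinities, but parent and variant encounter the same receptor preparation, and agreement between V158 and F158 argues against a quirk of one surface.

None of these risks remains a likely explanation, so the work can go ahead as planned. It would be reasonable to report, with high confidence, that the variant binds both FcγRIIIa allotypes about threefold more tightly than parent trastuzumab, as measured by surface plasmon resonance at 25°C.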